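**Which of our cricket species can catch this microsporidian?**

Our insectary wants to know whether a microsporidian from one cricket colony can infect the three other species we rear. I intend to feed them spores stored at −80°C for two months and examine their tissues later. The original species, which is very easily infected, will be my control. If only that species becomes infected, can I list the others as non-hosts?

**Best answer:** Not yet. In nematodes, Nematocida ausubeli frozen for a month can miss a barely susceptible host while infecting essentially every permissive animal. Your parasite may behave differently, but that is reason to check, and your easy host would not expose such a failure.

Your best bet is to repeat the negatives with equal doses of freshly purified spores. Include unexposed crickets, the original species and the least susceptible host known for this parasite. Report "no infection detected" only once both positive controls work, and leave the three species unresolved until then.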